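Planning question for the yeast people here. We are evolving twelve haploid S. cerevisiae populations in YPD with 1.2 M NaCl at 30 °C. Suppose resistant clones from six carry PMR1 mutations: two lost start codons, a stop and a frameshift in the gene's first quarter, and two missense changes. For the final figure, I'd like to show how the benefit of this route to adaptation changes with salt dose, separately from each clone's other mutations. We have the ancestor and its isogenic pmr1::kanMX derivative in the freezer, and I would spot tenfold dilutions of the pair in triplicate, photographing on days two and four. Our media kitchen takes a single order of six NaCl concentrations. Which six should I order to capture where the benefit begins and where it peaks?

Lost start codons, an early stop and a frameshift look like loss of function, so the deletion seems a fair substitute. There is a plausible mechanism too, since reduced Pmr1 activity raises cytosolic calcium, and calcineurin drives sodium export through ENA1. Could the mutations be passengers? That is very unlikely in six of twelve populations. Could spots miss the benefit? They would miss a few percent, so your onset will be a visible threshold, but a strong advantage should show by day four.

What bothers me is where the disruptive mutations sit. All four are at or near the start, although truncations across most of the gene should destroy the pump. That could be chance, but lost starts and early lesions can leave some product through alternative initiation or readthrough, and the missense proteins may work partially. Selection may therefore have favored reduced activity, while complete loss carries heavier costs in glycosylation and wall integrity. Nothing you describe shows that your deletion beats the ancestor even at 1.2 M. You could get a tidy dose series for a genotype that behaves differently from anything you evolved, and no spacing of concentrations would reveal that.

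So before ordering, grow the ancestor, the deletion and two evolved clones, one start loss and one missense, in your existing 1.2 M medium for a few days. If the deletion shares their advantage, use it and label the curve as the null. If it does not, rebuild an evolved allele in the ancestor and use that pair for the figure.

Then order YPD with 0, 0.4, 0.7, 1.0, 1.2 and 1.5 M NaCl, which shows any cost without salt and brackets your selection dose. I am fairly confident that this spans the onset, and less so about the peak, since the relative benefit may keep rising until growth fails.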